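When does collecting a sample change the answer? Marine biologists gather microbes on fine filters, but many of the smallest cells slip through. The catch therefore makes larger types seem more dominant than they are in the sea.

Crab physiologists dissect out an organ to measure a stored molting hormone. The hormone is concentrated in small, easily lost regions, so an incomplete organ seems to have released its supply. Both procedures leave behind something unlike what they keep.

**Exercise**

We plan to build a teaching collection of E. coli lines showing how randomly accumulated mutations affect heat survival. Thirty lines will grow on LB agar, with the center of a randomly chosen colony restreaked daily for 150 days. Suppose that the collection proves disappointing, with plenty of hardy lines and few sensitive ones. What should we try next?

**Solution**

Every transfer draws on the same location. When location is tied to the property under study, what is kept misrepresents the whole. The toothpick retains one class of cells, as the filter does, and abandons the rim, as a dissection abandons a torn region. The starved center probably favors stress survivors, so we could wrongly conclude that random mutations seldom harm heat survival. More transfers would just repeat the preference. Since the bias is inherited, examining the missing part at the end won't repair it either.

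Picking position is itself a selection, with centers yielding slower, more stress-tolerant lines than edges. Restart from the ancestor. At a fixed colony age, lift the whole colony nearest a premarked spot, vortex it in 1 mL of sterile phosphate-buffered saline until free of clumps, and promptly streak the mixture. Assay both collections beside the ancestor. If picking caused the skew, the resuspended lines should be less hardy on average.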